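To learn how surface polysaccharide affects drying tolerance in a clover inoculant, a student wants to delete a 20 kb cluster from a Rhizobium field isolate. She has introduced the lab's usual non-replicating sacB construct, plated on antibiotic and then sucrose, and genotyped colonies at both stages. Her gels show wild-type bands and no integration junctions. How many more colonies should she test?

Switch to a donor that replicates. Expected deletions equal integrants multiplied by the fraction resolving correctly, so zero integrants defeats any screening or counterselection. Replication should multiply crossover opportunities, but free plasmid also confers resistance.

It follows that insert and backbone need separate labels. Put FRT-flanked resistance and GFP between the arms, with sacB and a red chromoprotein outside. Grow transformants without antibiotics to allow plasmid loss, then plate on sucrose plus the cassette's antibiotic. Verify green-only colonies by flanking PCR, then excise with Flp. Transfer to Rhizobium is unproven, so first check replication and sucrose killing.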